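When does a missing partner mean that it was never there? Myosin motors carry small accessory chains, but a washed pulldown may yield only the tightest binder. Calmodulin, despite occupying most sites, can go undetected, probably because it dissociates quickly and is rinsed away.

Likewise, the actin-organising complex ARP2/3 can vanish from leaf cells prepared for antibody staining. Aldehyde fixative probably secures it too slowly or incompletely to resist the detergent that follows. Both procedures favour firmly held material, and so understate everything else.

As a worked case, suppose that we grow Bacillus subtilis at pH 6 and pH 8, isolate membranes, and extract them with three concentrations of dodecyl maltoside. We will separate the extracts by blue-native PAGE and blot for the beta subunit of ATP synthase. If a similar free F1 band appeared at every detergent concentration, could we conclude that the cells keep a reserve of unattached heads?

The claim concerns living cells, but the association is observed only after two treatments, either of which could disrupt it. F1 is the detachable partner, like calmodulin or ARP2/3, and the membrane sector Fo is its anchor. The detergent series examines extraction alone. Every lane then meets Coomassie G-250, the counterpart of the washes, which is known to be capable of splitting the mitochondrial enzyme. Whether it splits this bacterial one needs testing. If so, assembly would be understated and the reserve could be imaginary.

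There is no need to add back a partner or improve fixation, because the suspect reagent is replaceable. Base the measurement on high-resolution clear-native PAGE at 4°C, loading with Ponceau S and starting with 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Exclude Coomassie entirely, and run part of the same extract on a separate blue gel. Pursue the proposed reserve only if free F1 also appears without Coomassie.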